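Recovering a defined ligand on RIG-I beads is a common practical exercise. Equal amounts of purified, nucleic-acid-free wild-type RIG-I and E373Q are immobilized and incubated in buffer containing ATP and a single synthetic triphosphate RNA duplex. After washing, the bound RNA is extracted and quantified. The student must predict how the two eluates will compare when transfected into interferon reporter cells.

Transfect equal masses of the two eluates, and expect about equal activity per nanogram. Both contain the same RNA species, so a difference in binding changes the amount recovered without changing its potency.

A different prediction is needed when E373Q is recovered from infected cells. There, its failure to hydrolyze ATP apparently leaves it occupied by abundant host RNA in place of viral ligands, and its eluate is essentially non-stimulatory. That outcome requires competing RNA. In this exercise the proteins start empty and meet only the synthetic duplex, so the ordinary comparison is valid.

Prepare a dilution series of the starting duplex and choose a dose within the rising part of its response curve. Transfect both eluates at that dose in replicate, keeping the amount of transfection reagent constant. Process beads without protein in parallel to measure nonspecific recovery, and include mock-transfected wells. Subtract the mock signal and read each eluate's activity from the curve. Finally, report RNA recovered per amount of protein as the measure of capture under these binding and washing conditions.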